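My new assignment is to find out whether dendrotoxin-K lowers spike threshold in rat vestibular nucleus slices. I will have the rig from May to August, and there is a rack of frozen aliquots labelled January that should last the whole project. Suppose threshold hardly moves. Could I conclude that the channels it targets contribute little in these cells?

Not from January's tubes alone. In mouse cerebellar slices, frozen dendrotoxin appears to weaken over weeks despite correct preparation, and the normal threshold shifts in the deep nuclei, averaging roughly 1.5 to 4 mV, are easy to miss once reduced. My rat cells may respond by a different amount, but I would be relying on the same reagent.

I'll dissolve new toxin for each stretch of about four weeks and compare averaged spikes within cells at equal interspike voltage. Any null from the January rack gets repeated with fresh toxin before I interpret it.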